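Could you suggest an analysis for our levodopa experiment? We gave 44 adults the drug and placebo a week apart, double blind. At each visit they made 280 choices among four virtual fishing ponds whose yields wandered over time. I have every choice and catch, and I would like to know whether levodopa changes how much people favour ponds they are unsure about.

These choices arise from expected catch, curiosity and habits spanning several trials. Habitual ponds are also familiar, so with just a previous-choice bonus, weakening habit can conceal declining curiosity.

Give each pond a trace, zeroed each visit and updated every trial: H ← H + α(1[chosen] − H). Fit a softmax over β(μ + φU + ρH), where μ is the Kalman-estimated yield and U counts distinct other ponds fished since that one. Include hierarchical levodopa shifts on both ρ and logit α, plus β and φ. Report the φ shift beside its α = 1 counterpart, because evidence for masking remains preliminary.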